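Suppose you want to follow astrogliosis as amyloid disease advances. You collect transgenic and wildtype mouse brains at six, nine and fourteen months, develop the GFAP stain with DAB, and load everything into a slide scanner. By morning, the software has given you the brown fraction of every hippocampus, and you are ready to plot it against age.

That curve could fool you. Staining builds around plaques but may fade between them, so a gliotic hippocampus can even score below wildtype.

Take the mask your fixed threshold produced and discard the small objects. Try 1400 square micrometers, tune it on pilot scans until clusters survive and most solitary cells vanish, then freeze it. Divide the surviving area by region area. Plot this clustered coverage beside total coverage for every subregion, because their trends can diverge. Laboratories disagree about whether total coverage drops, so inspect your own overlays before believing either curve.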